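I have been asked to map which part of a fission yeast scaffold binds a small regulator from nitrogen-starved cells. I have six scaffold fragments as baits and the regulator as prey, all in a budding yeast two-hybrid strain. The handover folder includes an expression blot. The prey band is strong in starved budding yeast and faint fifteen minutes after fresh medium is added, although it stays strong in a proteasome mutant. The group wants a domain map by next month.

That fifteen-minute lane matters most. Selection agar is fresh medium too, so the proteasome could remove my prey and make all six fragments look inactive. Blocking nutrient signaling with rapamycin would also block the growth I need to score, and a gentler dose might leave turnover running.

I will inhibit the proteasome in the plates. Each liter of agar, cooled to 55°C, gets 5 mL of 15 mM MG-132 in DMSO and 0.3 mL of 10% SDS. That makes 75 µM drug, 0.5% DMSO and 0.003% SDS, with the detergent needed for uptake.

I will spot tenfold dilutions, including positive and negative control preys, on −Leu/−Trp and separate histidine and adenine selections, with duplicates containing only DMSO and SDS. After three days at 30°C, a fragment counts if it beats its negative control under selection while matching it on −Leu/−Trp.

This dose has little testing behind it, so I will check by blot that the prey accumulates before excluding any fragment. Pull-downs can then confirm the map.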